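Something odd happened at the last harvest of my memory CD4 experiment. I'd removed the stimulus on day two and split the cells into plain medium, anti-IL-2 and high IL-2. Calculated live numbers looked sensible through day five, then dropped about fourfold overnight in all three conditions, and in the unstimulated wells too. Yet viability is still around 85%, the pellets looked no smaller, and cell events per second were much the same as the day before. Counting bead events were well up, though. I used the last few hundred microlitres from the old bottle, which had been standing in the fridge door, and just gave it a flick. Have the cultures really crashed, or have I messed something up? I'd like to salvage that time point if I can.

Your cultures are almost certainly fine, and the counting beads were too concentrated. Calculated cell number depends on cell events divided by bead events, so four times as many beads looks like a fourfold crash in every condition, including the unstimulated wells. Beads settle, a flick won't resuspend them, and incomplete mixing on earlier occasions leaves the last of the bottle enriched.

To confirm it, compare bead events per second on days five and six at the same flow setting. A roughly fourfold rise with a steady cell rate accounts for the whole drop. Check too that the bead gate hasn't picked up debris and that you added the usual volume.

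I'd try salvaging it in this order:

1. If you have spare fixed cells from that harvest without beads, and know what fraction of each well they represent, recount them with fresh beads.
2. If the cytometer records acquired volume, calculate cells per microlitre from the existing files and multiply by the total sample volume.
3. Otherwise, use acquisition time. Provided flow setting and resuspension volume were unchanged, multiply each tube's run time by the typical bead rate from earlier days, and use that expected bead count in your usual formula. Use a stable stretch of the time plot, and check that the earlier rates agree with each other.
4. If none of those is possible, leave out that day's absolute counts. The percentages, including viability and any division profiles, are still valid.

Avoid simply multiplying everything by four, because poorly mixed beads may have varied between tubes. Counting what's left in the bottle is unreliable for the same reason. Mark reconstructed counts as estimates and check that your conclusion holds without them.

It's also worth plotting bead rate across the whole experiment, in case the old bottle was already drifting. Vortex the next one for 30 seconds before use and remix every few samples.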